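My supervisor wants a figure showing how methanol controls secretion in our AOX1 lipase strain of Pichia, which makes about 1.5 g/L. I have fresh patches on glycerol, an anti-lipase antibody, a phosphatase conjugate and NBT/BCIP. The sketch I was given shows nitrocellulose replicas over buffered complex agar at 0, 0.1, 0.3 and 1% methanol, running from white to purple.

I should expect four purple panels. With this much secretion, partial derepression after leaving glycerol could load the membrane enough to saturate the stain, even at zero. Smaller methanol steps would not help. That expectation rests on sparse visual evidence and an unproven mechanism, so I will check it with the zero plate incubated well away from methanol vapor.

My negative control must be an empty-vector strain on each membrane. I will rinse away the cells, whose phosphatases convert the substrate, and stop all membranes together, watching from the first seconds. Color in that control would point to residual phosphatase or nonspecific antibody binding.

For the actual dose figure, I will grow density-matched cultures at each concentration and run serial dilutions of their supernatants on a Western blot. If we need a plate image, I will use a weak secretor and sample closely from 0.01 to 0.3%, expecting color to emerge around 0.05–0.2%. I will not describe equally dark patches as equal expression.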